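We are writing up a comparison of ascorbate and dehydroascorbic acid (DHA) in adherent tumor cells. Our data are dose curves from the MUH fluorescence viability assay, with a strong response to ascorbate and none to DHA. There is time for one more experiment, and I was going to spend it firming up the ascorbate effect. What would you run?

Spend that experiment on DHA, keeping ascorbate as a comparator. MUH picks up ascorbate toxicity well, but it measures esterase activity, and in glioblastoma cells it can overlook a DHA effect as large as a halving of cell mass. Little is known about other cells, so test yours directly.

Prepare plates for 24 and 48 hours, keeping controls within the linear ranges. Photograph parallel wells from before dosing so you can count cells. At each endpoint, take your MUH reading, wash those very wells with cold PBS, and fix with 10% trichloroacetic acid for half an hour at 4 °C. Rinse, dry and stain for 20 minutes using 0.4% sulforhodamine B (SRB) in 1% acetic acid. Remove free dye with 1% acetic acid, dry, extract with 10 mM Tris base and measure A520 minus A620.

Subtract blanks and show both assays as percent of control. Should SRB and counts decline, write that DHA reduces cell number despite the MUH result. If all three stay level, you can report no detectable effect under those conditions.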